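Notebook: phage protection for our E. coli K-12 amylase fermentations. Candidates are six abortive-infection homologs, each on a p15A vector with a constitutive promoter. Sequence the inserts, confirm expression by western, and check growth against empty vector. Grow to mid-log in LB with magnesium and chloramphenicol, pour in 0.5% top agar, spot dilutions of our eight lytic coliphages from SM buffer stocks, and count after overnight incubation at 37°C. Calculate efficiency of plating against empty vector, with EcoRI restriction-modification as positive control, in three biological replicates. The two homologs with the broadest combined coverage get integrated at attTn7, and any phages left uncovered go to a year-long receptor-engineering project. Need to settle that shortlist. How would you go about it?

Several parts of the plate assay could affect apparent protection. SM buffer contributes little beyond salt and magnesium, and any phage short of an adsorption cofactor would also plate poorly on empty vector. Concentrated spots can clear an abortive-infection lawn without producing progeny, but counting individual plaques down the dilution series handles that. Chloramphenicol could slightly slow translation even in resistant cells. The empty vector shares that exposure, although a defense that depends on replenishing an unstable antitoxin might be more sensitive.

Your growth check should expose any serious effect of that kind.

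Would a working defense necessarily lower the plaque count, though? A plaque needs only enough progeny to keep spreading overnight. If a homolog cut the yield per infection from a hundred to ten, nearly every plaque might still appear, yet three cycles in liquid would give a thousandfold fewer phage. That could matter greatly in a fermenter. Replicates would repeat the bias, and EcoRI shows only that plates detect an outright block. You could discard a useful homolog and spend a year on a phage it already restrains.

Alongside plating, I would test all six homologs and empty vector against all eight phages in liquid, at 0.001 to 0.01 phage per cell. Sample at about three hours, or earlier if the control would plateau, and titer on a defense-free strain. Choose the pair using both assays. Since integration lowers gene dosage, repeat the liquid test on the final strain before assigning phages to receptor engineering.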